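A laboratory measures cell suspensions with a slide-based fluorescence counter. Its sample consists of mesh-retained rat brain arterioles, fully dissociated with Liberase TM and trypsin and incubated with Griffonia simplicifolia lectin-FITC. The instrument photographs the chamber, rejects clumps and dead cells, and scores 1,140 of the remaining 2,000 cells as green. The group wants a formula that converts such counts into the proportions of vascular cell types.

Begin with what enters the chamber. The N live single cells comprise S smooth muscle cells, E endothelial cells, M myeloid cells and O others. If each type stains with probability s, e, m or o, the expected green count is:

G = sS + eE + mM + oO.

Experience with mouse brain suggests setting e near one and s near zero. In these rat digests the values appear to be reversed, giving G ≈ S when the other contributions are small. Binding happens before detection, so this applies equally to a camera and a flow cytometer. The observed 57% is thus presumptive smooth muscle, and calling it E/N could overstate endothelium twofold or more.

Evidence for these values is narrow and laboratories report differing patterns, so test each assumption.

1. Keep O small. Remove meninges and myelin, pass gently digested cortex through a 10 µm mesh, and dissociate the retained vessels apart from the filtrate, which holds capillary pericytes and parenchymal cells.
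2. Test whether e is near zero by adding anti-CD31-PE. Green cells and PE-positive cells should be different cells. Frequent double labeling invalidates G ≈ S.
3. Remove the myeloid term with anti-CD11b, using a separate channel if E is wanted.
4. Calculate smooth muscle as 100 × (lectin-positive, CD31-negative, CD11b-negative count)/N. Calculate endothelium as 100 × (CD31-positive, CD11b-negative count)/N.
5. Since the counter cannot sort, isolate the cells magnetically. Label CD31 and CD11b with PE antibodies, deplete with anti-PE beads, and capture the remaining lectin-positive cells with anti-FITC beads.
6. Test whether these cells really are S by quantitative RT-PCR against whole cortex and the PE-positive fraction. Acta2 and Myh11 should be enriched, with endothelial, myeloid, glial and neuronal markers depleted.

The probabilities belong to this preparation, so repeat step 2 whenever the lectin, enzymes or disease model changes.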